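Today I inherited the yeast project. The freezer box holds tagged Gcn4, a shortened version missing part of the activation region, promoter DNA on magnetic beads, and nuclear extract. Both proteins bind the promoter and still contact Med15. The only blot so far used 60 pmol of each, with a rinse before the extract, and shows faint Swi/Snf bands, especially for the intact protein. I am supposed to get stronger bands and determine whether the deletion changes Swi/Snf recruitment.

What catches my eye is that there is only one dose, and the supposedly stronger activator looks weaker at it. It could be overloaded. More factor can mean less captured coactivator, despite a rinse and unfilled DNA, so adding protein might make my bands fainter. Support for that is slim and may not carry over to Gcn4, but a dilution series will tell me.

I'll halve each protein stepwise from 120 to about 2 pmol, include a blank without Gcn4, and carry everything through extract and washes under fixed final conditions. Med15 will be my yardstick. I'll also blot the tag, the SAGA subunit Ada2 as a second coactivator, and a Gcn4-independent bead binder for loading.

Each protein gets the smallest dose that nearly maximizes Med15 over the blank, assuming Ada2 looks good too. If an end dose wins, I'll keep going. The two choices may differ several-fold.

Then I need three independent comparisons on shared gels, recording absolute Swi/Snf and (Swi/Snf − blank) / Gcn4 remaining after washing. I'll trust a difference once adjacent doses and chromatin immunoprecipitation agree.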